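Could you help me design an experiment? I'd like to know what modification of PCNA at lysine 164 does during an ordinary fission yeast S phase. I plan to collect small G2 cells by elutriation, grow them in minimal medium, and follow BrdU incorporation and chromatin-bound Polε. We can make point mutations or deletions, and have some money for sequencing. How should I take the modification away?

Most people would first ask whether synchronisation stresses the forks, but elutriation spares you any replication-blocking drug.

I'd think harder about the subtraction you're planning, which assumes that a mutant lacks just one thing. Cellular jobs depend on common equipment, so a mutant often lacks several. Zymomonas bacteria missing the catalytic part of ATP synthase look like a perfect blank for that enzyme, yet for unknown reasons they also make ATP poorly by other routes, so subtracting them can exaggerate its share.

Your tempting blank is pcn1-K164R, which probably yields a partly defective clamp and would make modification seem too important. Its slow bulk replication need not appear on deleting the ubiquitin ligase Rad18, nor its reduced Polε binding on deleting Rad18 or the SUMO ligase Pli1. Findings vary between labs, so test this in your background.

Make rad18Δ your main strain, alongside wild type, K164R, rad18Δ K164R and pli1Δ. Score entry into S phase separately from progression. Assign a defect to ubiquitylation only if rad18Δ and K164R share it and combining them adds nothing. Spend the sequencing money on BrdU profiles at 25%, 50% and 75% of overall replication, where late regions should lag in rad18Δ. Then corroborate by looking for less loaded PCNA and more single-stranded gaps.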